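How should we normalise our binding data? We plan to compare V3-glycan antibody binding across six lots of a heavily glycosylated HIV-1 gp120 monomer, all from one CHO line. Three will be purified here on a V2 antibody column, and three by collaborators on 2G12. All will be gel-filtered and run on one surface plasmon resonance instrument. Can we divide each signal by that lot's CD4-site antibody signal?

Best answer: Differences between laboratories' instruments would be most people's first worry, but you are using only one.

Look instead at the two ways in which material gets discarded. A cleanup that removes some constituents more readily than others alters the proportions in what remains, including whatever you hoped was constant. In soil analysis, rinsing salt out of the mineral fraction takes carbon with it, and takes different shares from different soils, so comparisons between them shift.

Your columns may each let a different set of gp120 molecules wash away. If one leaves you with less CD4-site binding, your denominator shrinks, and unchanged V3-glycan binding looks enhanced. If both signals fall together, a real difference disappears.

An epitope isn't a safe standard just because it lies far from the column antibody's footprint. In one Env trimer, apex purification with PGT145 lowers binding at both of your sites relative to 2G12, despite a fully native appearance. Glycan selection is probably responsible. For your monomer and V2 column, this remains a possibility to check.

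First pass halves of one harvest over the two columns, with identical gel filtration, and compare all the major epitopes. Match capture levels, and normalise to the captured gp120 response instead of another antibody. If the halves differ, use one column for all six lots.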